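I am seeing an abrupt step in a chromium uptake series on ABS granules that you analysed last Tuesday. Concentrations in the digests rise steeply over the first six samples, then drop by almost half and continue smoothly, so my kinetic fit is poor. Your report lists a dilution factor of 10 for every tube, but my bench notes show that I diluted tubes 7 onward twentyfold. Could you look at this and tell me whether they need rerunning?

They should not need rerunning. Applying a factor of 10 to a twentyfold dilution gives half the true concentration, which matches your step. The drop is slightly less than half because uptake was still rising.

- Double the reported concentrations from tube 7 onward, then refit. If a digest blank was subtracted, correct it for its own dilution first.
- Check that the raw readings for those tubes were above the quantification limit and within the calibration range.
- Send us the tube numbers and bench notes so we can issue a corrected report.

If a step remains, remeasure tubes 5 to 8 from the retained digests at one dilution, with matched acid strength. That will show whether pipetting or a matrix effect also contributed.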